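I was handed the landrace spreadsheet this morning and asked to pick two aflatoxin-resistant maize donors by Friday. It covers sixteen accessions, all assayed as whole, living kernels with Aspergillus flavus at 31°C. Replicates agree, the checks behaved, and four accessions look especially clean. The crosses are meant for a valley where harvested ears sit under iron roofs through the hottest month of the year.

Those roofs bother me. I only know that these kernels resist at 31°C. At 35°C their defences could give way while the fungus keeps producing plenty of aflatoxin, leaving them no better than susceptible maize. Too little material has been examined for me to guess which will hold.

Friday's list must therefore be provisional. I'll run all four and the checks simultaneously at 31°C and 35°C, adjusting the upper setting to store records and keeping everything else equal. Then I'll judge each accession by its worse mean. If the checks converge when hot, I'll keep that run, since resistance may really have failed.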